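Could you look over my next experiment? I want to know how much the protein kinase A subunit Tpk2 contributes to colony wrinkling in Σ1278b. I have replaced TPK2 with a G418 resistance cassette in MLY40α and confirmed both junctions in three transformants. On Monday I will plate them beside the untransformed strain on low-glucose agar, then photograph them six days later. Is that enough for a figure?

A colony's shape arises from your deletion together with everything its parent carried. MLY40α carries a RIM15 stop mutation (1216G>T) that does little alone but makes losing TPK2 or MGA1 far more damaging to wrinkling. Your untransformed control cannot expose that interaction, so treat all three transformants as double mutants.

Confirm by sequencing that your MLY41a has intact RIM15, remake the deletion there, and compare it with MLY41a. Expect a weak effect at most. Keep comparisons within one mating type, since being MATα independently reduces complexity a little in this lineage.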